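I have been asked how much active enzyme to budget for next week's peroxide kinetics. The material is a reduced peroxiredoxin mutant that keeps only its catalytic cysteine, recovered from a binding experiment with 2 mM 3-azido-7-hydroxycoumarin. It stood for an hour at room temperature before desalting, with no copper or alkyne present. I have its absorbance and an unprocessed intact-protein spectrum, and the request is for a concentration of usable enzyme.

Total protein could overstate active enzyme, because a reactive thiol can attack millimolar aryl-type azide unaided, releasing nitrogen. I need to look for the sulfenamide at azide mass minus 28.01, here about +175.1 Da, and deconvolute below the parent for sulfur loss at −32.06 Da. Neither counts as unmodified enzyme, although the lighter species may be adduct that broke apart in the instrument. The precedent is one protein with another azidocoumarin, so I cannot guess the proportions. I will compare against vehicle-treated protein and estimate the unmodified share from all three peaks.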